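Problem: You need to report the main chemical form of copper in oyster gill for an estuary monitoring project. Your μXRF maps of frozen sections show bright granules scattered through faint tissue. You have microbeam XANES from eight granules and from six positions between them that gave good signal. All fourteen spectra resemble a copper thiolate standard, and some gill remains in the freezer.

Likely trap: Positions that give good signal may still be moderately rich in copper. Their resemblance to granules does not describe the faint tissue, which could hold most of the metal on other ligands.

Remedy: Run bulk XANES on the remaining gill, keeping it frozen, and compare that with the granules. Use one energy calibration and one set of standards. Base the report on the bulk fit. If no mixture of your point spectra reproduces the bulk spectrum, suspect an unsampled pool or a change during preparation. A broad beam on intact gill helps separate these.

Coverage check: Place all fourteen positions on the map's intensity histogram, allowing for thickness. Sum the background-subtracted counts of all pixels in the range they span, and divide by the map total. If this share is small, more points of similar brightness will not help.

Limits: Evidence for this bias is thin and comes from leaves, so let your bulk comparison decide. Until then, report only the measured positions and their loading, and call whole-gill speciation undetermined.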